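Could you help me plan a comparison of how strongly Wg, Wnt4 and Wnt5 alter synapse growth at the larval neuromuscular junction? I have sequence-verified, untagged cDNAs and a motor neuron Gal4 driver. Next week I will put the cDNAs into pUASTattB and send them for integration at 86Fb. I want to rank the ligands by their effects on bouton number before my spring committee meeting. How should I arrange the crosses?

A UAS transgene can be active without Gal4, and untagged Wg or Wnt4 in pUASTattB can kill injected animals before they breed, probably through basal hsp70 transcription. You could reach spring with only Wnt5 to cross. Extra embryos, weaker DNA and cooler rearing may all fail to help.

Build all three now in an attB UAS vector with gypsy insulators on both sides of the cassette, and keep 86Fb throughout. Wnt5 needs that backbone too, because insulators can change induced expression and would confound your ranking.

Begin with 200 to 300 embryos each, plus a harmless control, and follow survival to fertile adulthood. This check matters because support for the rescue is thin and labs disagree about Wg, which sometimes gives working lines in the standard vector. Redesign any construct that selectively kills larvae or pupae.

Examine the recovered stocks for homozygous viability and confirm their activity with Gal4. Then run the motor neuron crosses in parallel, scoring boutons blind against driver-only and UAS-only controls. The latter will reveal any effect of uninduced ligand.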